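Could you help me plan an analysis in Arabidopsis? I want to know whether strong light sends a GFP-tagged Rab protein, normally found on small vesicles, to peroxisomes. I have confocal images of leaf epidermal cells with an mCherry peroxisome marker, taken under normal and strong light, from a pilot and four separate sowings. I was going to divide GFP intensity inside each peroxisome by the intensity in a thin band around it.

Find out where the GFP sits before using that ratio. Vesicles that gather beside a peroxisome fall in your band and raise the denominator, so recruitment could read as loss. Manders coefficients could also miss them.

1. Draw intensity profiles across peroxisomes under both light conditions. If the green and red peaks coincide, overlap will do. If they are offset in either condition, apply the remaining steps to both.
2. Run median and top-hat filters on each channel, and threshold each into a binary mask.
3. Move a square window across the image, counting peroxisome pixels (m), Rab pixels (p) and pixels in either mask (u).
4. Score each window as min(m/p, p/m) × (m + p)/(2u), giving zero if a channel is missing. The mean of the nonzero scores is your proximity index. Equal patches that share a window without overlapping earn 0.5, and identical patches earn 1.
5. Use pilot controls to try widths of 4, 8, 16 pixels and so on, up to the cell's width. Fix the width that best separates them before analyzing the four sowings, because tuning on those would inflate significance.
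6. Compare light conditions using one mean per condition per sowing.
7. Repeat with higher and lower thresholds, and count the windows dropped for holding only one channel.
8. Compare vesicle-to-peroxisome distances with distances after randomly repositioning the vesicles within the same cytoplasm. Exclude the vacuole, which presses everything into a thin layer and creates chance neighbors.

Report no detectable movement only if proximity is also unchanged and an independent marker shows that the leaves responded to the light. An increase shows accumulation near peroxisomes, without proving contact. Support for this index is thin and comes from overexpressed proteins in one cell line, so check that your direct distances agree. They may serve just as well.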